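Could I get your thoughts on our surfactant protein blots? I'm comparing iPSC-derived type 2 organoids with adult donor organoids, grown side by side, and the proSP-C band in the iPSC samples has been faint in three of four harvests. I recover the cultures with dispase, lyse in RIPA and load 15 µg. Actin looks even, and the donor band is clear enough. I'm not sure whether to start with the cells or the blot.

Start with the cells. A clear donor band and even actin suggest the blot works, and iPSC-derived type 2 cells are less mature and often make less proSP-C. They can also drift with passage, so check what differed in your good harvest. If "side by side" includes the donor cells' fibroblasts, try the iPSC cells feeder-free for a week, since MRC5s can lower their SFTPC. They also grow faster, so harvest at matched confluence.

Stain both cultures for NKX2-1 and proSP-C, with SFTPC qPCR alongside. Uniformly weak staining in NKX2-1-positive cells suggests immaturity, so use fresh dexamethasone, cAMP and IBMX, and try withdrawing CHIR for the last four to seven days. Many NKX2-1-negative epithelial cells mean drift, so re-sort on CPM or your reporter, or thaw an earlier passage.

If RNA and staining match the donor's, wash out the dispase thoroughly, lyse cold with protease inhibitors, and load 30 µg, transferring to 0.2 µm PVDF.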